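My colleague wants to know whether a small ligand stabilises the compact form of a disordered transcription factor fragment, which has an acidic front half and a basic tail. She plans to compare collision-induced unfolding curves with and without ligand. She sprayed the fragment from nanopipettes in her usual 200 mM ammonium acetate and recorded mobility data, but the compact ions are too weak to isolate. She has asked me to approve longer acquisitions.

Sprayed ions retain population shifts that happened in solution. At 200 mM, ammonium acetate screens the attraction between this fragment's acidic and basic regions, favouring extended, highly charged ions. Longer acquisitions will not restore the compact population, and NaCl would add screening that outweighs any compaction by adducts. She should exchange both samples into about 20 mM ammonium acetate without NaCl, then isolate an intense, low-charge ion whose measured mobility is compact. This advice rests on little evidence, none of it from unfolding curves, so she should first confirm that the compact share across all charge states rises.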